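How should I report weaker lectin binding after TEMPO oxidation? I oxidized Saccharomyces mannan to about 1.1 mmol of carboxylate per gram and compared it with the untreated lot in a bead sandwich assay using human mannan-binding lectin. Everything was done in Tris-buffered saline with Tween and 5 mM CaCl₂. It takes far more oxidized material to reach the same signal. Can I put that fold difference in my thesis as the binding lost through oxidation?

Not yet. Using 5 mM calcium can understate oxidized mannan's relative binding, even with calcium in enormous excess over carboxylates. At 30 mM and above, part of the signal can return while native mannan's stays unchanged.

Titrate both at 5, 30 and 100 mM, keeping each level through capture, washes and detection. Divide oxidized by native concentration at the same unsaturated, blank-corrected signal. Report every ratio, and take your main figure from the lowest level where it plateaus, adding levels if needed. Expect some gap to remain. Evidence is limited, and no general correction factor exists.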